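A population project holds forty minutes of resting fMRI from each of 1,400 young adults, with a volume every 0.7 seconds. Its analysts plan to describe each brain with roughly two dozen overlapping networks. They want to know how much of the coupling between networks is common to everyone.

Model the data as Y = Σ pₖaₖ + noise, with maps pₖ and time courses aₖ. Suppose one network contains distinct signals u and v. A coarse fit gives subject s a single blend, aₛ = αₛu + βₛv. An overlapping mode can absorb leftover v, becoming bₛ = w + γₛv. For independent, unit-variance sources, cov(aₛ, bₛ) = βₛγₛ. An edge thus appears that depends on each person's mixing weights.

If this likely explanation holds, giving v its own mode should make connectivity sparser and much more alike across people. Stochastic PROFUMO adds such modes while preserving broad networks, so fit 100 and 150 alongside 25.

The argument requires those modes to survive. Count the non-empty, non-artefactual ones, since classic PROFUMO may retain only about 40 and changing versions guarantees nothing.

For each subject's correlation matrix C, calculate Q = (C + 0.01I)⁻¹ and zᵢⱼ = atanh(−Qᵢⱼ/√(QᵢᵢQⱼⱼ)), then correlate upper triangles between subjects. Shrinkage toward the group also produces agreement, so confirm it using time courses regressed without the prior.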